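A trace of salt can make a guanine-rich DNA strand fold so tightly that it runs through a gel like a shorter one. Researchers seeking self-cutting DNA then harvest intact strands along with cut ones, and further rounds of selection can enrich the impostors.

DNA repair assays have their own impostor. An enzyme meant to cut only repaired molecules can nick an unrepaired one, and a nearby nick on the opposite strand completes the break. The fragments are the same, so repair reads high.

In neither case does repeating the readout help, because both candidates satisfy it.

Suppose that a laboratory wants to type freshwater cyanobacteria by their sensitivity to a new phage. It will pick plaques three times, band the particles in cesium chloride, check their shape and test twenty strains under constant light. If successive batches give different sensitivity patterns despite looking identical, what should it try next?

Another round of picking is tempting, but it reapplies a criterion that two different things might both meet, and so could preserve both. The density band corresponds to the gel band, and a second phage to the impostor. If two phages varied in proportion between batches, their combined hosts might be misread as one phage's erratic behaviour. That is only a hypothesis.

What is known is that genetically distinct phages of the same appearance can withstand three pickings and banding together, and recur within single plaques. Unlike the folding problem, this has no known cause to remove.

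The next step is to sequence nuclease-treated particles from the batches, assemble de novo, and examine all viral contigs. If there are several genomes, test fresh single-plaque lysates with PCR for each. Resequence those with one marker, and report co-occurring phages if the markers never part. Meanwhile, assign each sensitivity pattern to its stock.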